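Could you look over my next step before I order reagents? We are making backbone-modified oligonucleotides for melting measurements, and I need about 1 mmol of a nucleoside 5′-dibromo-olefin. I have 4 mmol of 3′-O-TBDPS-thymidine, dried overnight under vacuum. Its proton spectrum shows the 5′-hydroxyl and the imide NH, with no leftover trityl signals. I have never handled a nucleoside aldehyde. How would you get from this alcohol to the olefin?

Most chemists would oxidize the alcohol directly and treat the crude aldehyde with CBr₄/PPh₃, and that is the right choice for you. The sequence can largely fail on 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, which give a polar dead-end product, possibly through reaction of uracil with the aldehyde. Those substrates call for N3 benzoylation before the 5′-hydroxyl is freed. Yours is thymidine, which has no 2′-substituent and goes through with its NH free.

Begin with a small portion. Heat it with 2.5 equivalents of IBX in acetonitrile for two hours in an 85 °C bath behind a shield. Chill, filter and coevaporate with dry acetonitrile.

Meanwhile, stir 2 equivalents of CBr₄ with 4 of PPh₃ in dichloromethane for 30 minutes at 0 °C. Add the aldehyde dropwise and give it two hours at room temperature. Follow an aqueous workup with cold ether to precipitate phosphine oxide, then chromatograph in hexane and ethyl acetate. Once you see a vinyl doublet by NMR and a 1:2:1 dibromide pattern by mass spectrometry, run the rest.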